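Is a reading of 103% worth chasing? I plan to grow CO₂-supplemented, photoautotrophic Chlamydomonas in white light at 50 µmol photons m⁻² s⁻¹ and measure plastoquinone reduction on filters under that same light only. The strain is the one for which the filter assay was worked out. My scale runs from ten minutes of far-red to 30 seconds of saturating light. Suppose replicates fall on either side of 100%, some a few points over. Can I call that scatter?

Yes, that is a reasonable reading. A real excess does occur in this strain on filters when it is grown photoautotrophically at 100 µmol m⁻² s⁻¹. Under that growth light, or after five minutes of weak white light favoring photosystem II, roughly two-thirds of all plastoquinone is reduced, against about half after saturation, with or without the inhibitor DBMIB. There you would compare your most reducing light with the reference in split cultures, and try presenting the reduced fraction of the total first.

Your cells, however, are both grown and measured in white light at 50, where they roughly match the saturating reference. Replicates straddling 100% are what you should expect.

Calculate F = reduced/total plastoquinone, then 100 × (F − F_ox)/(F_red − F_ox), taking F_ox from far-red and F_red from saturation. The denominator is only about 0.3, so an error of 0.01 in F moves the answer by about three points.

Average the values as they stand, including those over 100%, show their spread, and describe your cells as about as reduced as the reference.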